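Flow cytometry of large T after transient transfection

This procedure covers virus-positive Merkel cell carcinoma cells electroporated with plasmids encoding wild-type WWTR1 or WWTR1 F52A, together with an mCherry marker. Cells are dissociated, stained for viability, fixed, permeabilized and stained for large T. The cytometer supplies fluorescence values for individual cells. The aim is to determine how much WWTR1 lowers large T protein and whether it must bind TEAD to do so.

1. Transfect a parallel culture with the same plasmid expressing GFP in place of WWTR1. F52A cannot serve as the baseline, because it can raise large T while wild-type lowers it. The distance between their histograms would then exaggerate repression.

2. Dissociate enzymatically and gate live single cells, because wild-type expression causes clumping. Use the same mCherry window throughout to compare similar plasmid doses.

3. Record median large T fluorescence and subtract staining background, which otherwise compresses fold changes.

4. Calculate W = log2(wild-type/GFP) and M = log2(F52A/GFP), so each construct has its own estimate. Apply two-sided tests across independent transfections, since either value could move in either direction.

5. Report both values. Negative W with zero or positive M supports TEAD-dependent repression, whose size is given by W alone. Matching decreases suggest a TEAD-independent effect or overexpression stress.

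6. Confirm the directions by qPCR and western blot on sorted cells. Evidence for the F52A-driven rise comes from inducible expression in one cell line, so its size after transfection is uncertain.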